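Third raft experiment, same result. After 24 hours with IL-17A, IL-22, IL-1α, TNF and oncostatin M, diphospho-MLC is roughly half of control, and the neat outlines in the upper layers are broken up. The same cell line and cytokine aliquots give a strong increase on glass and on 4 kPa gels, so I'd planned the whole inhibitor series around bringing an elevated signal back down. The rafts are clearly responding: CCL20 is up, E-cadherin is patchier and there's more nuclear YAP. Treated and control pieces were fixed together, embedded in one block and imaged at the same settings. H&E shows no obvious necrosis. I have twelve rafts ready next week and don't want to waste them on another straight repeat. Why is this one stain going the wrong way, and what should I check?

The decrease is very likely real. These cytokines can raise phospho-MLC in monolayers yet lower it in stratified epidermis at 24 hours, and a soft gel does not make a monolayer predict tissue. Three consistent experiments with shared processing argue against a staining fault, so I'd replan the inhibitor series around rescue.

1. Most likely, the upper layers are losing their junctional actomyosin, though the mechanism is unproven. Monolayer cells pull on matrix adhesions, which inflammation enlarges. Suprabasal cells rely on junctions and differentiation, which these cytokines disturb, fitting your patchy E-cadherin. Nuclear YAP rises in both models and does not imply more contractility.

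2. You may also have missed an early peak. Contraction could rise within hours, disrupt junctions and then subside, which only a time course will show.

3. Less likely, the signal has moved. Losing bright upper outlines could hide a basal increase, and diffuse myosin is easily lost by thresholding.

Before using new rafts, remeasure your images by layer, separating junctions from cytoplasm and scoring outline continuity. Then stain the existing blocks for total MLC or myosin IIA, monophospho-MLC (normally strongest basally, and likely to fall too), and keratin 10, loricrin or filaggrin. Loss of myosin outlines and differentiation markers suggests remodelling, while preserved myosin with less phospho-signal suggests reduced activation. Add cleaved caspase-3, since H&E can miss early apoptosis.

I'd run next week's rafts as six pairs: vehicle, cytokines, and cytokines plus your inhibitor, each at 24 hours and at 48, when junctional protein loss is clearer. Halve each, fixing one piece immediately and snap-freezing the other for phalloidin staining and a blot of diphospho against total MLC. A control offcut given 50 µM Y-27632 for an hour will check antibody specificity. Duplicates are enough to choose a window, though you'll need to confirm it.

Make E-cadherin and β-catenin continuity, differentiation and nuclear YAP your raft endpoints, since an inhibitor can protect junctions without restoring diphospho-MLC. Blebbistatin and Y-27632 are poor rescue controls because they can themselves disrupt junctions. The 4 kPa gels can still show suppression of diphospho-MLC, but only as a monolayer result. If rescue fails, sample at 1 and 6 hours with matched controls, and target any early or basal rise.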